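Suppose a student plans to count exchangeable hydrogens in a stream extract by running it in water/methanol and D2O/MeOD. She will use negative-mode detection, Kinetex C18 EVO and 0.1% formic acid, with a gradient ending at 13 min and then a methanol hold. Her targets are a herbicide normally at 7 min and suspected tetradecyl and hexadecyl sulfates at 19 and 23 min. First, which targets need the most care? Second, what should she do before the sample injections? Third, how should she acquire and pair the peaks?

1. The two sulfates are long-tailed anionic surfactants that elute in the methanol hold. In this system, such compounds can emerge up to about 10 min earlier in D2O/MeOD, bunched into sharper peaks around the gradient's end. Looking only at 19 and 23 min could make them seem absent. The herbicide, within the gradient, should move by a few tenths of a minute at most.

2. She should inject dodecylbenzenesulfonate and a strongly retained neutral compound under both sets of eluents, using a long hold and full scan without scheduling. Extracting their predicted masses across the run shows how far each moves with her lot of MeOD.

3. The herbicide gets a 0.4 min window at 7 min. If the surfactant standard comes earlier, a reasonable but unvalidated first choice for the sulfates is 11 min to beyond their normal times, adjusted to the standards. Their m/z stays the same because ionization strips off their only deuterium. She should extract both masses and look for the two homologues at 13–16 min first.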